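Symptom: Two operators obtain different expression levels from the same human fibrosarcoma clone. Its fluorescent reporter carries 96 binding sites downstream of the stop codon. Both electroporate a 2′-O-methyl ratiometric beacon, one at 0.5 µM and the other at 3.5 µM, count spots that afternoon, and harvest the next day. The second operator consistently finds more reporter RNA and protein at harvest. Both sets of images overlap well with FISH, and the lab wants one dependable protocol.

Probable cause: The heavier loading is raising expression. Although these probes do not recruit RNase H or block ribosomes, doses of about 1.6 µM upward can increase target mRNA and protein in susceptible cells. Stabilization is suspected but unconfirmed. Both operators pass the FISH check because FISH labels whatever RNA is present, including any surplus.

Corrective action:

1. Prepare electroporation mixtures covering approximately 0.05 to 5 µM. Five hours after the pulse, fix cells and perform single-molecule FISH on the coding region.

2. Call three-dimensional spots in each channel on its own before matching. Divide matches by FISH spots and also by beacon spots. The second fraction can look good even when most transcripts go undetected.

3. Benchmark against two FISH colors on the same transcript. Even these will disagree on about a quarter of spots. Mark where the beacon curve flattens relative to that benchmark.

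4. Test expression in its own experiment. At each dose, assay RNA by RT-qPCR and protein by flow cytometry, at the planned readout and at 24 hours. Normalize to cells pulsed without probe. A rise with dose confirms the diagnosis.

5. Standardize on the lowest concentration that reaches the plateau without shifting expression. The range 0.4-0.8 µM is a sensible first choice. Regard the existing 3.5 µM results as potentially inflated.

6. Schedule counting for 30 minutes to 5 hours after delivery, because only around half of transcripts or fewer may be detected a day later.

7. If you report whole-cell intensity, remove autofluorescence and use signal = reporter − (reference × R), with R measured as unbound probe's reporter-to-reference ratio at matching settings. Check this semiquantitative value against spot counts.

Limits: The suggested concentrations have little support beyond long arrays in a couple of lines. Repeat the procedure after changing the line, array length, chemistry or delivery route.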